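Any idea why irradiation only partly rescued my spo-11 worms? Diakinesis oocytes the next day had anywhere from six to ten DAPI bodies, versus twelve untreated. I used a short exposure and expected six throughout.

Most likely the dose was too low. Six to ten DAPI bodies means the rescue is working, but some chromosome pairs missed out on a crossover. Radiation breaks fall randomly and only some become crossovers, so you need a surplus to cover all six pairs.

- Check the dose first by multiplying your exposure time by the current dose rate at your shelf position. About 10 Gy usually gives nearly complete rescue, and 20 Gy gives some margin.
- Timing is the next suspect. Nuclei already in late pachytene when irradiated are past the window for making crossovers, and they reach diakinesis first. Score at around 24 hours at 20°C, or later if the worms are kept cooler. Worse rescue in the oocytes nearest the spermatheca points to this cause.

Next time, irradiate young adults about a day past L4 with 0, 10 and 20 Gy, and fix at 18, 24 and 30 hours. Count the last two oocytes in about 15 gonads per group, stepping through full stacks, since projections merge neighboring bodies. Include irradiated wild type, which should stay at six.

If counts remain high at 20 Gy and the later times, stain for RAD-51 an hour or two after exposure. Few foci suggest a delivery problem, while plenty would make me check the strain background and outcross it.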